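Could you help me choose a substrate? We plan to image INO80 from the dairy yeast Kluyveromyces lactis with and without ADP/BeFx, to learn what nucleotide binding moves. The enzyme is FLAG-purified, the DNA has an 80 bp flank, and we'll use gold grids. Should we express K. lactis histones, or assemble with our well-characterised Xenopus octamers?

Your second option pairs an enzyme with a partner from a distant species. Such a partner can support activity while probably favouring a resting state over the working one. Here that could give you two similar maps, and the false impression that nucleotide moves nothing.

For your species this is a suspicion. Saccharomyces INO80, though, slides its own nucleosomes about 45 times faster than Xenopus ones, which conceal its response to the analog even while giving normal flank-length dependence.

So express the K. lactis histones. Saccharomyces INO80 needs yeast H2A, H2B and H3 but accepts Xenopus H4. If your H4 yields poorly, test that shortcut against a small, fully matched batch. Use identical DNA, 10 nM nucleosomes and saturating enzyme, starting at 40 nM, and cool the reactions until you can sample the rise. Adopt the hybrid for both maps only if the rates are close.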